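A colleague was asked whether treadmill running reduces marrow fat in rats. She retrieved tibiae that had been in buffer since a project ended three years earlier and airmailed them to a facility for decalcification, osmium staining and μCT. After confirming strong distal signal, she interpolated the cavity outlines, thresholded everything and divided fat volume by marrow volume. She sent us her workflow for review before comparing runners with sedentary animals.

Checking the stain and thresholding every bone is customary, but it assumes that no marrow has escaped. A ruptured proximal cortex can release enough to mask an exercise effect while the distal signal stays strong. Her interpolation could draw straight across the hole, and her denominator would include the vacated space.

She should return to the raw slices with identities concealed and adjust the display until the decalcified wall is visible. A tear with absent or protruding marrow counts as a rupture. A fine vascular channel or a merely fat-poor region does not.

Next, she should tally ruptures among runners and sedentary rats, then compare damaged and sound bones of matching sex and activity in each region. The expected pattern is reduced proximal and total fat with preserved distal fat. That expectation comes from limited mouse evidence, so she needs to verify it in her rats.

Her main proximal and total estimates should come from sound bones, with damaged ones displayed separately. Undamaged distal regions can stay if their values agree. Each region needs its own stated sample size.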